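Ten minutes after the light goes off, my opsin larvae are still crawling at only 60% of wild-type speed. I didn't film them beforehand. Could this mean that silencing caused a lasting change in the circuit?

It could, but more likely they were slow to begin with. In order, I'd suspect:

- Leaky expression, genetic background or retinal food slows them anyway. Compare never-illuminated siblings and both parental controls on the same food. Too much opsin can also impair neurons before any light, particularly with added trafficking signals. If only the opsin larvae are slow in darkness, try weaker expression, such as 5×UAS.
- The opsin is still active. Step-function variants can stay open for minutes, so try their reset wavelength and exclude room light.
- Heat or drying slowed them. Give controls identical illumination and time on moist agar.

Next time, film about 20 age-matched larvae per group under infrared for two minutes before the light, then at 1, 10, 30 and 60 minutes afterwards. If only illuminated opsin larvae stay below their own baseline well after the channel closes, the after-effect is real. Chloride loading could cause that too, so confirm with a potassium-selective silencer before claiming plasticity.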